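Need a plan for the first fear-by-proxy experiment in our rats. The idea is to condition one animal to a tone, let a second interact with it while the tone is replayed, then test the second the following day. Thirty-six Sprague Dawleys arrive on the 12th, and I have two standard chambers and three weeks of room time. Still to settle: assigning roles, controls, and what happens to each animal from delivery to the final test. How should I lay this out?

House them on arrival as 12 same-sex triads, each providing a demonstrator, an observer and a naive control. Keep triads together throughout, since familiarity helps transmission. Allow a week to settle, handle daily in week two, and run two batches of six cages in week three.

Subordinates learn better from dominant cagemates, so score pinning and nape contacts in week two and make the dominant rat the demonstrator. Randomize the other two. If ranks are unclear, randomize all three.

On day 1, give demonstrators three 20-second tones (5 kHz, 80 dB), each ending with a 0.5-second, 0.7 mA shock, about three minutes apart. Hold them separately for an hour before returning them. On day 2, replay three tones without shock to demonstrator and observer together, freely interacting. On day 3, test every rat alone with three tones, scoring pre-tone and tone freezing blind.

Give controls the same day 2 tones alone to match exposure. If you need to exclude an effect of company itself, use four triads with unshocked demonstrators, at some cost in power. Balance chambers across roles, clean between rats, and keep waiting animals out of earshot.

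Expect modest, variable freezing, with some observers showing none. Film day 2, because social contact during the tones tends to predict who learns.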